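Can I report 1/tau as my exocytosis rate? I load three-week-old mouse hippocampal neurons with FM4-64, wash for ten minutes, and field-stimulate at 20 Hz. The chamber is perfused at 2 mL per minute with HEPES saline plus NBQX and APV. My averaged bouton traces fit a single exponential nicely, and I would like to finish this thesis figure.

Your stimulation saline contains no dye scavenger. FM4-64 clings to fused membrane and can be retrieved before the flow gets it, so even a beautiful fit can understate exocytosis. Repeat with a β-cyclodextrin, either Captisol or Advasep-7, at around 1 mM, flowing from the wash until the last stimulus ends. Washing with it alone misses dye exposed during the train. Not every lab sees the same effect, so also run FM2-10, which unbinds much faster, with scavenger. Matching rates support using 1/tau, whereas faster FM2-10 loss means clearance still needs improving.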